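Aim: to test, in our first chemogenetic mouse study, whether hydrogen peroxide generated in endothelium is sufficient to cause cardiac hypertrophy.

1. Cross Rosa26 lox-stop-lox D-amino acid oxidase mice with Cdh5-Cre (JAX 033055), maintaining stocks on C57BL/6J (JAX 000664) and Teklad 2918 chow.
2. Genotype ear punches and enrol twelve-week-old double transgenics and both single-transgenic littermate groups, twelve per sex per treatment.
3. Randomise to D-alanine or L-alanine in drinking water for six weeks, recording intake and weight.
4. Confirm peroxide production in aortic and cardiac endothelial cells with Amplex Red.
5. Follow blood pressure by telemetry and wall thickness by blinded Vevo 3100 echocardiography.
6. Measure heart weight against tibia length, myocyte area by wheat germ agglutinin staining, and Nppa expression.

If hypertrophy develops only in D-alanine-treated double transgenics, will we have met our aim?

Which cells will actually make peroxide when the D-alanine arrives? Any cell whose ancestor expressed Cre will have lost the stop cassette permanently, and Rosa26 will keep the oxidase on whatever that cell later becomes. With no induction step listed, I read this driver as constitutive. In the embryo, Cdh5-positive endothelium gives rise to blood stem cells, so by twelve weeks many leukocytes and cardiac macrophages probably carry the enzyme too.

Those cells would meet D-alanine with every drink for six weeks. Oxidant stress could alter their cytokine output and promote cardiac remodelling without endothelial peroxide being sufficient. Any recombination in sensory or autonomic ganglia would offer another route, because injured neurons could disturb the heart's reflex control. Both routes require Cre, the oxidase and D-alanine together, so they would produce exactly the hoped-for pattern across groups. Amplex Red on endothelial cells would show that the intended source works, without excluding the others.

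Several other worries seem weaker to me. Native D-amino acid oxidase in the kidney will also generate peroxide, but the single transgenics drinking D-alanine control for that. The Nnt defect in C57BL/6J may reduce peroxide clearance, yet littermates share it, so it mainly limits generalisation. Altered drinking will show in the intake records. Ammonia and pyruvate are made alongside peroxide, but are probably minor against normal metabolic turnover. A rise in blood pressure would be a possible mechanism of the effect, and telemetry will reveal it.

I would therefore not regard that result alone as meeting your aim, because it risks crediting endothelium with an effect arising elsewhere. I am quite sure about blood cell recombination, and much less sure that it would drive hypertrophy. I would switch to Cdh5-CreERT2 induced in adulthood, giving every group tamoxifen and a washout before alanine. I would also verify that the oxidase is absent from blood cells, cardiac macrophages, myocytes and sensory and autonomic ganglia before enrolling the main cohort.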